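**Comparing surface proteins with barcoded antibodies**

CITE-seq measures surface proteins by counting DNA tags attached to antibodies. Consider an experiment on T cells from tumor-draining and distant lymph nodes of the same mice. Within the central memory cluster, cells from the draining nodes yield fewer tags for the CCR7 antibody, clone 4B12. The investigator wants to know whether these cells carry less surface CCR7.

Tag counts reflect only the receptor that antibody can reach. Bound CCL19 obstructs 4B12, so chemokine-rich tissue can give low counts without receptor loss.

Before labeling, split each cold suspension. Mock-wash one portion and strip the other in ice-cold 0.2 M acetic acid with 0.5 M NaCl. Promptly neutralize with cold buffered medium, wash twice and label identically. Recovery to the level of washed distant-node cells suggests masking.

Because findings vary among laboratories, first test 15–60 seconds on cells loaded with CCL19 on ice. Select the shortest exposure that restores binding without harming viability, RNA, lineage markers or unloaded cells' signal.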